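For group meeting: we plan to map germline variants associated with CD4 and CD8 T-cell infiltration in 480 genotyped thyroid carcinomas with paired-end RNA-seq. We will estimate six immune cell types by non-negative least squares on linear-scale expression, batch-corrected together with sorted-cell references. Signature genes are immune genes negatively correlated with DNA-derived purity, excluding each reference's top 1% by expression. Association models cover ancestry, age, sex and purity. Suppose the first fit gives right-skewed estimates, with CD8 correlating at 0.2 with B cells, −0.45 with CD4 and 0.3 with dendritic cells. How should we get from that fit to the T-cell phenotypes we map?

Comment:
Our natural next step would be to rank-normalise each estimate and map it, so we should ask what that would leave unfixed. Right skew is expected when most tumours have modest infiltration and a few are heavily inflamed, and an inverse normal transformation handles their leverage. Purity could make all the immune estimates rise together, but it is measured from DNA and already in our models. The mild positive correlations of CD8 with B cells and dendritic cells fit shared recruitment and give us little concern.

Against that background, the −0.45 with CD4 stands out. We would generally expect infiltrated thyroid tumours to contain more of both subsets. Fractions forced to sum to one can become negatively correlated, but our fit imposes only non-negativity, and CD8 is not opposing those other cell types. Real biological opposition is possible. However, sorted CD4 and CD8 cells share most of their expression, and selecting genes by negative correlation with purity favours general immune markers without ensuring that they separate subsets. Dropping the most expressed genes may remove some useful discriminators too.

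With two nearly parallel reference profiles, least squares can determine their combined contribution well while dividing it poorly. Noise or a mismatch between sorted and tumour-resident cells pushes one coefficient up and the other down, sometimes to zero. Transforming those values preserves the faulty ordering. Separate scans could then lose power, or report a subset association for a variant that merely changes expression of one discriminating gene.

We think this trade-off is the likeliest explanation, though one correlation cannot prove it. Whether it can be repaired depends on what tips the balance in each tumour. Our exclusion of the top 1% looked only at sorted cells, so it leaves in any gene that is ordinary there and hugely expressed in a carcinoma. With squared error on linear expression, such a gene can outweigh hundreds of informative markers, and the fit will favour whichever T-cell profile has a little more of it. Merging now could discard a distinction that a handful of genes is obscuring.

We will take the highest remaining signature gene from every tumour, drop that whole set from both the tumour and reference matrices, and fit again. We repeat this until the CD4–CD8 correlation rises above roughly −0.3, a heuristic stopping point, and report the removed genes with both correlations. Because the procedure selects the final value, confidence has to come from subset markers surviving and from agreement with an independent measurement such as staining. The refitted CD4 and CD8 estimates, inverse-normalised, become our two phenotypes. Only if pruning fails or exhausts the markers will we map combined T cells.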